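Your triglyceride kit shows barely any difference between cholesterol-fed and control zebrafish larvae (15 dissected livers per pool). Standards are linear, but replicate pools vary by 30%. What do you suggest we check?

I'd first check tissue input and extraction, since linear standards don't test either and 30% scatter can hide a modest difference.

- Split one homogenate into three and process each separately. If they agree, the variation lies in your pools, so normalize to protein, trim off gut and standardize fasting.
- If they disagree, homogenize more thoroughly in a kit-compatible detergent and avoid losing floating fat after spinning.
- If readings sit near the blank, reduce the extraction volume or pool 30 livers.
- Run a lipase-free blank to subtract free glycerol, and spike a sample with standard to check recovery.
- Try fasting both groups for about 48 hours before dissection. Cholesterol-fed livers look more consistently fatty by then, though triglyceride may not follow.

Cholesterol feeding may also raise cholesteryl esters more than triglyceride. If tighter replicates still show no difference, measure total and free cholesterol and stain siblings with Oil Red O.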